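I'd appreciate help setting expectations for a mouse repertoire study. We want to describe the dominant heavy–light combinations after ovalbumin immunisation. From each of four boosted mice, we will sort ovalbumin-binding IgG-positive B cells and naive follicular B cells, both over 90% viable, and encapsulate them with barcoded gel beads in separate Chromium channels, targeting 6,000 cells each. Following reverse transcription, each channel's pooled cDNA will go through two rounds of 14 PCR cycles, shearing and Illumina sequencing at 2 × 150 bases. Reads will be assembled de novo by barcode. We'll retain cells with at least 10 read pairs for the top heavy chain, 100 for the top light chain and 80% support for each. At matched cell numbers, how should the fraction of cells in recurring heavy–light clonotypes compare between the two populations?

The fraction should be much higher in the ovalbumin-binding IgG-positive cells, probably tens of percent against roughly 1% or less in naive cells. Boosting expands a limited set of responding clones, whose descendants keep the same heavy–light pairing. The naive repertoire is so diverse that a few thousand cells will rarely include two relatives.

Could PCR or stray transcripts manufacture recurrence? You count cell barcodes, so extra copies of one cell's cDNA still count once. A contaminating heavy and light chain would both have to reach 80% support, which is unlikely in viable sorted cells. Compare within each mouse, and allow for somatic mutations when defining clonotypes so that expanded families stay together.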